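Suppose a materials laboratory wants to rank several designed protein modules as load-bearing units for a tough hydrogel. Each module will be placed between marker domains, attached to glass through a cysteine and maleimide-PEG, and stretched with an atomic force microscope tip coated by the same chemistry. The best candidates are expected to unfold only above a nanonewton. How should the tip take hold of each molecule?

A module can be ranked by unfolding force only if the tether outlasts it. Covalent capture seems the safest way to ensure this, yet practical experience with maleimide-thiol anchors runs the other way. SpyTag/SpyCatcher pickup reaches a lower maximum detachment force than the reversible Fgβ/SdrG pair, which goes beyond 2 nN. The proteins on tip and surface also differ between those arrangements, so the pickup chemistry may not be solely responsible.

The effect is known for polyproteins of GB1 and the Cpe0147 C1 domain, and designed modules therefore call for a check. Fit one candidate with the reversible handle and record a pilot. Keep only single tethers showing every marker step. Obtain the loading rate by multiplying retraction speed by the slope of force against piezo displacement just before rupture, and compare candidates at matched rates. A module that stays folded has been shown to be stable only up to the forces its tethers reached.

Build the series around the reversible handle, and let the pilot fix the range over which the modules can be ranked.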